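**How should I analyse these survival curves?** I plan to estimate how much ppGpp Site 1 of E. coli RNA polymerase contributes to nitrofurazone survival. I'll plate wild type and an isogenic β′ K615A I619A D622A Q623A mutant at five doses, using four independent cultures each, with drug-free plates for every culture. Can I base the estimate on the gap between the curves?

**Best answer:** Unequal starting counts won't matter, since each culture has its own drug-free reference. Treating substitutions as a complete knockout is more questionable, because leftover function shrinks the apparent effect. A light-sensing protein with a supposedly blinding mutation, for example, can still respond to hours of blue light.

That trap requires a site that still works appreciably. The traditional allele (β′ R362A R417A K615A, ωΔ2–5) spares guanine recognition and understates the site's role, possibly for that reason. Yours removes those contacts, binds too weakly in elongation complexes to fit an affinity, and approaches ppGpp-null sensitivity.

So yes, use the gap. Divide each titre by its drug-free value, take logarithms, and compare strains across doses, treating cultures as your replicates.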